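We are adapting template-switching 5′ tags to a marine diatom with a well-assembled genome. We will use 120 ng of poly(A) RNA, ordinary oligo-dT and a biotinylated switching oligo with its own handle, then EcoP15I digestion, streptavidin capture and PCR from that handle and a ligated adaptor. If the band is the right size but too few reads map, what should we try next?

Your selection steps all assume that an earlier enzyme modified only its intended target. An active enzyme often has other substrates, and its extra products travel on with the sample. Proteins made in blood cell lysate, for example, can acquire phosphates from the lysate itself, which distorts a later degradation assay.

I would suspect your primer. Reverse transcriptase may copy to its free 5′ end and switch there, giving it biotin and handle. The mechanism is untested, but such products could occupy the right band, depress the mapped fraction and make you blame good RNA.

First search the unfiltered reads for primer sequence in both orientations. If it is common, reorder the oligo-dT with 5′ biotin-TEG, so that both oligos carry it. There is limited evidence that this suppresses those byproducts, and captured poly(A) ends should not amplify exponentially without the handle. Run old and new primers on the same diatom RNA at about 1.2 µM. If I am right, primer-containing reads should fall and the mapped fraction should rise.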